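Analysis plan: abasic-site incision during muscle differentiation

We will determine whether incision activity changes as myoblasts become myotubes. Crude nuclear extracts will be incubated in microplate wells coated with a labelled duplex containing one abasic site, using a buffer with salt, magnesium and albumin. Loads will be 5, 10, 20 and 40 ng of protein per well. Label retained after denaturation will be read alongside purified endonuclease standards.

Crude extract can suppress cleavage of scarce immobilized DNA, probably by covering it with binding proteins. This calls for competitor DNA in assays needing more than roughly 0.5 µg per well. Our largest load is less than a tenth of that, so we will use the ordinary buffer. We will fit the standards to y = A·exp(−Bx) + C and convert each retained signal y to activity with x = −ln[(y − C)/A]/B, avoiding the plateau. Myoblasts and myotubes will be compared by activity per microgram across the proportional range.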